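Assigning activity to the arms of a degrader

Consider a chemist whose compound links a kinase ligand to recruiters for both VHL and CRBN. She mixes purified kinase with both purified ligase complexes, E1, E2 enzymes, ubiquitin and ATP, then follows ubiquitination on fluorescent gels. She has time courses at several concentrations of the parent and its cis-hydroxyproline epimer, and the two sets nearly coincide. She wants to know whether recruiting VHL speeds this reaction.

An epimer comparison can mislead when a dual-ligase degrader must enter living cells. The two isomers may accumulate differently, allowing a surplus of epimer to compensate through CRBN. This chemist, however, is working with purified proteins in a single solution. No membrane separates compound from target, and she sets both concentrations with her pipette. The direct comparison is appropriate and proceeds in the ordinary way.

1. Confirm the identity, purity and concentration of both stocks, and check that the compounds stay dissolved across the tested range.

2. Compare reactions that share the same protein batches, temperature and solvent content. Include a vehicle reaction to measure background and a reaction without ATP to confirm that the shifted bands depend on ubiquitin activation.

3. Establish that both ligase preparations are active, using a known single-ligase degrader and its substrate for each. Inactive VHL complex would make the curves coincide for a trivial reason.

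4. Quantify the fraction of kinase modified at each time. Take the slope of the early, linear portion as the initial rate, and subtract the vehicle rate.

5. Plot rate against compound concentration. Compare both the rising portions and the maximal rates, setting aside high concentrations at which a hook effect slows the reaction.

6. At matched concentrations, calculate the net benefit of the VHL arm as 1 − (epimer rate/parent rate). Estimate its uncertainty from independently assembled reactions.

If the controls pass and the rates agree within error, she should conclude that VHL recruitment gives no detectable increase in ubiquitination under these conditions. No further experiment is needed to support that reading. The conclusion applies to the ligase concentrations in her mixture, which she should state alongside the result.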